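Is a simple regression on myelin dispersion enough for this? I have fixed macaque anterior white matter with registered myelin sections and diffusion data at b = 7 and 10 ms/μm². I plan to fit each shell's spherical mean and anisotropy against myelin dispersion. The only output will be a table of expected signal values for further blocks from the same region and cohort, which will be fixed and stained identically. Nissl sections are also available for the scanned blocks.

Yes, it is enough, because all you are producing is predicted signal in similar tissue.

The trouble with this regression arises when someone uses its slopes to decide which biophysical parameter myelin dispersion represents. The slopes include the effects of correlated features, and in partly lesioned tissue of your kind they point firmly to extra-axonal signal supplanting intra-axonal signal. That question calls for density and dispersion from both stains in one regression, which points to fibre dispersion instead.

Your table makes no such attribution. If voxels with more dispersed myelin also tend to contain less myelin, the same will hold in comparable blocks, and whatever that does to the signal belongs in your prediction. The total association is exactly what you want, and a simple regression estimates it. You do not need the Nissl sections for this.

For each shell, fit spherical mean = intercept + slope × myelin dispersion, and do the same for anisotropy. Check the residuals and held-out prediction error as you would for any calibration, then fill in your table from those lines.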